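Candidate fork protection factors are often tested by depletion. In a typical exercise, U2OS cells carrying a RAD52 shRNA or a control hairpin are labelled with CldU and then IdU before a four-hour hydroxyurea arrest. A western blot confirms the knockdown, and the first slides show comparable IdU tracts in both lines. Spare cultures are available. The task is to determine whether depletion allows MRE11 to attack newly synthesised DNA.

Most people would compare the lengths and declare the forks protected. Yet a tract stripped of one labelled strand still stains through the other. To reveal such loss, permeabilise the arrested cells and apply 20 U/mL S1 nuclease, which digests single-stranded DNA, for 30 minutes at 37°C before spreading. Run buffer-only partners, and arrest both lines with and without 50 µM mirin to inhibit MRE11. Shortening relative to digested controls supports degradation if it requires S1 and mirin rescues it. Evidence for this behaviour after RAD52 impairment is narrow, so repeat the comparison in your line.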